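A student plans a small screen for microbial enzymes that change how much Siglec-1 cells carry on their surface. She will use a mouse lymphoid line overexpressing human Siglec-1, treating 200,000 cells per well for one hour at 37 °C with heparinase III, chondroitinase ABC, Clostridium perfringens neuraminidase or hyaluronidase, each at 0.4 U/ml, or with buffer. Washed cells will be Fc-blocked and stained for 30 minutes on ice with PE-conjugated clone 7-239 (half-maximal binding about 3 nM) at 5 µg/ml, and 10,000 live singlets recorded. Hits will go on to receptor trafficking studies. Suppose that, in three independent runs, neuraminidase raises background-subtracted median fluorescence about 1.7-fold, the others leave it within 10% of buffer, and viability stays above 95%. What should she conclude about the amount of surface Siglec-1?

A 1.7-fold rise in three independent runs is unlikely to be noise. Dead-cell staining is a poor explanation given the viability and live gating, and Fc blocking and background subtraction make nonspecific signal unlikely. The other enzymes shared the incubation and washes, so handling does not explain it either.

Neuraminidase-treated cells, however, also reach the staining step stripped of sialic acid, which is the ligand of Siglec-1. On buffer-treated cells, the receptor can engage neighbouring sialylated molecules in the same membrane. Clone 7-239 blocks ligand binding by Siglec-1, so those ligands may in turn hinder the antibody. Removing them could increase staining without adding any receptor.

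Antibody excess might seem to dispose of this. Assuming a typical IgG mass of 150 kDa, excluding PE, 5 µg/ml is about 33 nM, which would give about 92% occupancy and leave room for only a 9% rise. But that calculation holds only if the 3 nM value applies to fully sialylated cells of this line after 30 minutes on ice, which is the very point in doubt. Ligands held in the same membrane can have a high effective concentration, and a half-maximal value says nothing about receptors that are inaccessible throughout a titration. Unmasking therefore remains a real risk. A true increase is also possible, since an hour at 37 °C allows changes in internalization and recycling.

These explanations can be separated cheaply by lightly fixing cells before applying neuraminidase or buffer, provided staining survives fixation. A similar rise in cells unable to traffic receptor would indicate improved antibody access, whereas a rise confined to living cells would support a change in amount.

She can conclude with high confidence that neuraminidase increases 7-239 binding, but the amount of surface Siglec-1 remains undetermined and may be unchanged. The hit should stay out of trafficking studies until the fixed-cell comparison is done.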